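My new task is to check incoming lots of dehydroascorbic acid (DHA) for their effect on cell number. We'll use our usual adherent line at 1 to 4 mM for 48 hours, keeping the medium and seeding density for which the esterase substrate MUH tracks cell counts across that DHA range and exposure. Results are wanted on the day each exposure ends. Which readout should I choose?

MUH would be quick, though it asks treated cells to report their own abundance through an enzyme. That goes wrong if the compound changes the signal each cell yields. DHA is a known offender in glioblastoma lines, where MUH can scarcely respond while protein staining shows as much as half the culture missing, possibly because activity per cell increases.

For that to mislead me, fluorescence and cell number would have to diverge under my conditions. They agree for this compound, these doses and these cells, at the same exposure time. Agreement for ascorbate alone wouldn't have sufficed, but ours is for DHA itself.

I'll use MUH by itself. After a PBS wash, I'll add 100 µg/mL in medium lacking serum and phenol red, incubate at 37 °C for our usual interval, and read at 355/460 nm, reporting each lot as a blank-corrected percentage of untreated wells.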